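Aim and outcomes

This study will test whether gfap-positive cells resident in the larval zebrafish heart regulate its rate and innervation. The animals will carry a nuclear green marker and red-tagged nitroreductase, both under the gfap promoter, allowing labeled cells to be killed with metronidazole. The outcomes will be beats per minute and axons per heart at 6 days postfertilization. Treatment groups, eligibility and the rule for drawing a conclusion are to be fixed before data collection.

Deliver metronidazole by caudal vein injection, screen each larva, and require confirmation by laser ablation. The promoter is active in the central nervous system as well as the heart, so comparing bathed larvae with controls would not locate the cells responsible for a difference.

In these larvae, injection ablates the cardiac population and increases both heart rate and axon number, in close agreement with laser ablation. Retinal signal is preserved, although the basis for this is a small body of fluorescence measurements in animals that may already have been selected for preservation.

1. Allocation. Randomly assign siblings to drug injection, vehicle injection, targeted laser ablation or control laser treatment.
2. Dosing. Prepare metronidazole at a starting concentration of 10 mM and keep it out of the light. Inject on a fixed day between 3 and 5 days postfertilization, giving controls DMSO vehicle in the same session.
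3. Eligibility. Measure red fluorescence in every injected larva's heart and retina under constant settings. Admit a drug-treated larva only when cardiac intensity is reduced and retinal intensity is unchanged relative to controls. Decide this before viewing outcomes, and report the number excluded. Describe admitted larvae as having preserved retinal signal, since this screen does not assess the brain, spinal cord or gut.
4. Independent ablation. On day 5, laser-ablate the cardiac gfap-positive cells in uninjected larvae. Direct the laser at gfap-negative cardiac sites in their controls. This comparison carries the most weight for attribution, because a matching phenotype requires neither drug toxicity nor central nervous system ablation.
5. Scoring. On day 6, measure rate and count axons blind to group. For each outcome, estimate the difference between each ablation group and its own control, with a confidence interval.

Both comparisons are expected to show increases of similar size. Attribute an outcome to the cardiac cells when the laser comparison reproduces the change in screened, injected larvae.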